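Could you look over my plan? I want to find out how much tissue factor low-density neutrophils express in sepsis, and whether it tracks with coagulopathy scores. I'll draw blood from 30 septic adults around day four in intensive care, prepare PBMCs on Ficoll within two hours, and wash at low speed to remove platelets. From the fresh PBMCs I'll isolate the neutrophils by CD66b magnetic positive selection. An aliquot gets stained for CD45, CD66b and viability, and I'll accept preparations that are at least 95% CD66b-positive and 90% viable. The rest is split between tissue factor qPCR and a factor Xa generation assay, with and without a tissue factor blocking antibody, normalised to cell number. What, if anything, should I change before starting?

The preparation can be 5% something other than neutrophils, and both readouts pool everything in the tube. Neutrophils probably make little tissue factor, so I care a good deal about what that remainder contains.

Ficoll collects the light neutrophils, but it puts them alongside monocytes, which in sepsis may carry far more tissue factor per cell. The selection reagent could then favour those monocytes, since they bind antibody through Fc receptors and engulf particles. If a monocyte has a hundred times the message of a neutrophil, 1% contamination supplies half the signal. Monocyte tissue factor could also rise with coagulopathy, producing exactly the correlation being sought. The blocking antibody would confirm the protein's identity without revealing its source.

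Crosslinking CD66b can activate neutrophils, but a quick, cold selection leaves little opportunity for new expression. The two hours before processing could permit some induction, although consistent timing should keep that from following the scores. The slow wash leaves adherent platelets behind, and these, like dead cells, supply phospholipid that enhances Xa generation. I expect that to be a smaller effect, given the viability threshold and the antibody control.

Would demanding 99% purity settle it? By my arithmetic it might not, and a monocyte stuck to a neutrophil would still count as a CD66b-positive event. I need to know how much signal the contaminants could contribute in each patient, and the discarded fraction offers the cells for estimating that.

I would keep the isolation and make two additions. Add CD14 to the purity stain, counting bright monocytes even within doublets. Then purify monocytes from each patient's negative fraction and run them in both assays at the number contaminating that preparation, crediting neutrophils only with signal clearly above this level. I am confident that the present purity criterion cannot support the attribution, though whether monocytes actually dominate remains a risk until measured.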